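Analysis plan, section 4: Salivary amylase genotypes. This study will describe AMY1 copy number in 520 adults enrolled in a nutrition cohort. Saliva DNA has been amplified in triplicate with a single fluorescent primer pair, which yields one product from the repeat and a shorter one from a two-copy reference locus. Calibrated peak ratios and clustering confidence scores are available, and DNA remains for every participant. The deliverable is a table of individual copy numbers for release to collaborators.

These calls will be treated as counts of amplifiable copies. A primer-site variant can hide a whole copy while leaving replicates and confidence scores excellent, so neither will be accepted as evidence of accuracy.

We will retype samples, including confidently clustered ones, by multiplex ligation-dependent probe amplification (MLPA) at several sites in the repeat. For each sample we will tabulate the original call minus the MLPA call, without averaging them. A subset at −1, with no matching subset at +1, will suggest dropout. Discordant samples will be amplified with flanking primers, cloned and sequenced, and variant and normal clones will be tested under assay conditions.

Dropout frequency depends on the primers and population, so we will estimate our own as q = missed copies / total copies. Assuming randomly distributed variants, the risk of undercounting N copies is 1 − (1 − q)^N.

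Calls supported by independent markers will be released as confirmed. All others will appear unaltered under "Copies detected by single-locus paralog ratio test", footnoted "Not independently confirmed; primer-site variants can cause undercounting, usually by one copy."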